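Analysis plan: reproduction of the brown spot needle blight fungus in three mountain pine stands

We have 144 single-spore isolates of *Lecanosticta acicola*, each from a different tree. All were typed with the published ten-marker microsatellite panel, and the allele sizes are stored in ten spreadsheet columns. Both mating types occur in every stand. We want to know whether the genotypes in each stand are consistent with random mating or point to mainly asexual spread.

An analysis of all ten columns could report clonality in a randomly mating population. In the reference assembly, MD11 lies inside MD1 and MD6 overlaps MD10, leaving at most eight independent loci. Permutation separates these co-inherited markers, so their association counts as evidence against random mating. By calculation, they could add roughly 0.04 to the standardized index of association, r̄d, and clone correction will not remove this bias.

1. We will retain one of MD1 and MD11, one of MD6 and MD10, and the other six markers. Scoring reliability will decide, followed by completeness and diversity.
2. We will redefine multilocus genotypes from these eight, confirm that the genotype accumulation curve levels off, and then clone-correct within stands.
3. We will run poppr's `ia` with 999 permutations on full and clone-corrected data, with the latter as primary.
4. We will repeat the analysis with the omitted partners substituted. Significance found only with both partners present will be attributed to redundancy.

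The overlaps come from one assembly and the inflation is unmeasured, so we will also report ten-marker values for comparison. Persistent association will be tested within lineages where numbers permit.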